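An acceptance rule modelled on typical successes throws away real cases that look different.

DNA extracts, for example, are often judged by ultraviolet purity ratios. Soil-kit extracts of phenolic-rich roots can fail badly and still amplify fungal genes, because contaminants that absorb light needn't block the copying enzyme at working dilution.

Likewise, disease-associated prion protein is recognised by surviving digestion in a shortened form. Dried on steel, it can survive without visibly shrinking, possibly because the surface shields it. Insisting on shrinkage then overlooks contamination. Each rule requires a trait that a true positive can do without.

**Exercise**

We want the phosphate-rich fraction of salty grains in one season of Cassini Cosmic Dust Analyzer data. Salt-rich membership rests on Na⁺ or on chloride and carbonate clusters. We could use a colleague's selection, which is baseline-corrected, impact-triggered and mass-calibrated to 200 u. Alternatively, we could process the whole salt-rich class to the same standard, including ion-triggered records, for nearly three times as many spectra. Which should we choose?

**Solution**

Both sets have passed an entry test, which will thin out any group unable to show the required traits. Like the purity ratio and the size shift, Na⁺ can fail a real case: when its arrival starts the recording, its line is omitted. Clusters still identify chloride and carbonate grains, but phosphate grains apparently fall outside the class. The larger set would probably understate their share nearly threefold.

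Choose the colleague's selection. The laboratory rules can simply be relaxed, but here information was never recorded, so take both numerator and denominator from impact-triggered spectra. Confirm that phosphate identifications concentrate in that mode, then divide the selection's phosphate count by its total and attach an exact binomial interval. Quote the whole-class fraction as a conservative figure, since the correction assumes that all subtypes are equally likely to trigger on impact.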